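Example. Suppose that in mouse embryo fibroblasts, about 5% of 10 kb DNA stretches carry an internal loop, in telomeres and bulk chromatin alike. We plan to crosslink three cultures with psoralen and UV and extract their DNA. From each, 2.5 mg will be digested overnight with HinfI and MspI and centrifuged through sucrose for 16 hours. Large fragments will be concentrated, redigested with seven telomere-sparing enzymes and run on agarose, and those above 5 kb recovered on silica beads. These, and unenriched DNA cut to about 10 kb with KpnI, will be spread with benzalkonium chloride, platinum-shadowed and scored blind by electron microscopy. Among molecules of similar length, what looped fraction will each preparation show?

Let's first see whether we run out of material. At roughly 6 pg per cell, 2.5 mg represents 400 million cells. Eighty telomeres of roughly 30 kb make up about 0.05% of the genome, so we start with around 1 µg of telomeric DNA. Even 10% recovery leaves billions of molecules, enough for spreading. HinfI and MspI cut most other DNA to a few hundred base pairs, far below our 5 kb cutoff.

Now, only the telomeres go through the long purification, so could it create loops? Repeats can pair out of register, and we give them a couple of days. But they need exposed complementary strands, and intact duplex stays closed at 37°C. Psoralen also crosslinks the TA steps present in every repeat. At a rough spacing of one crosslink per several hundred base pairs, we have tens per 10 kb, restricting both strand exchange and the sliding of existing loops off the ends. To double 5%, we would need about one molecule in twenty to acquire a new stable junction. That calls for substantial nicking or gapping, which these steps are unlikely to supply.

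Could we select for loops instead? Reaching 10% requires recovering looped molecules about twice as efficiently as linear ones. A loop shifts sedimentation and gel mobility somewhat, but we collect broad size fractions, with most telomeres well above the cutoff. Silica binds the backbone with little regard for shape, so a twofold preference is implausible.

Finally, length matters. At 5% per 10 kb, about 14% of 30 kb telomeres would carry a loop, which could look like enrichment. Comparing molecules of similar length removes that effect.

We should therefore see about 5% looped molecules in both preparations at around 10 kb, with both fractions rising together in longer size classes.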